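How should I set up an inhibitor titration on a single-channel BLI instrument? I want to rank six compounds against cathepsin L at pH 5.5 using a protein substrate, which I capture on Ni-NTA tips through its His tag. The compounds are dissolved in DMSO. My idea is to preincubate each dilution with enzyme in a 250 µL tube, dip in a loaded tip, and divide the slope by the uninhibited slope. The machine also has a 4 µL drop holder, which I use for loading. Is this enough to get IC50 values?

Preincubate in tubes if you like, but read the reactions in the drop holder, straight after a wash in that same holder.

A tube at pH 5.5 lets tagged protein wash off Ni-NTA at a few percent a minute. Even a completely blocked enzyme would therefore seem to retain activity. Your uncorrected curves would level out above zero, and good compounds could look like partial inhibitors. With only 4 µL around the tip, that net loss all but disappears, probably through rebinding, while cleaved fragments still depart.

For each concentration, do the following at 2200 rpm in a single reaction buffer:

1. Collect 30 seconds of baseline in a 250 µL tube.
2. Saturate the tip in a drop. A reasonable first try is 14 µM substrate for 60 seconds.
3. Rinse for 60 seconds in a 250 µL tube. A downward drift here is normal and need not finish.
4. Rinse for 30 seconds in a new 4 µL drop containing the same DMSO percentage as your samples. The trace should jump on transfer and then lie flat.
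5. Swap in 4 µL of the enzyme and inhibitor mixture.
6. Take v = −Δsignal/Δtime, in nm/s, over the straight section at about 2 to 10 seconds.

Fractional activity is (v − v_blank)/(v_uninhibited − v_blank). Plot it against log inhibitor concentration and fit the IC50. Every term must come from a drop, because subtracting tube drift would overcorrect and exaggerate inhibition.

Hold loading, DMSO and preincubation time constant, and pick an enzyme concentration in the range where rate responds proportionally. Skip BSA and capture antibodies, which the cathepsin could cut. Watch for EDTA too, since it is common in cathepsin buffers and strips nickel.

The flat drop baseline has only been shown in brief runs under a narrow set of conditions, so verify it with buffer alone and with fully inhibited enzyme for your whole read time. Stay below about five minutes per drop to limit evaporation. If those controls still slope downward, you need a different way to attach the substrate.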